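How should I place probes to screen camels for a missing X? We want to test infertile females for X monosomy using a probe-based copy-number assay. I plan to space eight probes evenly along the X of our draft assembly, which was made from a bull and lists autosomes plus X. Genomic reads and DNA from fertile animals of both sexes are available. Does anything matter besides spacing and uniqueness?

Yes, you need evidence that normal females have two copies of each target. A bull's Y sequence can enter an assembly without being named Y. The tree shrew reference TS_3.0 carries megabases of male-only sequence under other chromosome names, probably for that reason. That doesn't show that your camel draft does, but a probe in such a block would report a loss in every healthy female.

Using the fertile animals, calculate DNA depth in windows over each proposed site, counting uncovered bases as zero. Divide by the same animal's autosomal depth, and then divide the female average by the male average. Don't substitute a chromosome-wide figure, which can look fine despite a misplaced block.

Sites near two fit X-specific sequence, and sites near one fit pseudoautosomal or autosomal sequence. Take about 0.3 as an initial threshold for windows, regard anything lower as candidate Y, and confirm it by PCR showing a male-only product. Mismapped reads can lift true Y above that threshold, so being over it is no clearance. Move any probes out of misplaced blocks and spread all eight among sites with twofold female depth.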